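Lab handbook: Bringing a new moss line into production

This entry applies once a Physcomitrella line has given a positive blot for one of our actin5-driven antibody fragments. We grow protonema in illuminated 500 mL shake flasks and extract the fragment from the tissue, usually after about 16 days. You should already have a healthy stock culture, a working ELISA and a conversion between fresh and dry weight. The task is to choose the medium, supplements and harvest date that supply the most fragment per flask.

1. **Prepare medium without glucose or sucrose.** Use Knop with microelements and 1 g/L MES, adjusted to pH 5.5. This choice matters most. Feeding sugar seems an easy route to more tissue, but at 1% it can eliminate most of the product within two to three weeks, and glucose gives little or no extra growth. The cause is unknown.

2. **Inoculate at about 100 mg dry weight per litre and grow in the light.** Photosynthesis supplies the carbon. Start at least three flasks per condition so that you can tell treatment effects from scatter.

3. **Compare no hormone with 10 µM 1-naphthaleneacetic acid.** This auxin can increase product per gram severalfold. Expect similar results from 2 to 10 µM and no further gain at 50 µM.

4. **Vary the day of addition.** Try days 3, 5 and 7. Early dosing can help considerably, although it does not in every culture mode.

5. **Follow biomass, nitrate and tissue product through the planned harvest.** A sucrose culture can pass a first-week ELISA and later lose everything. Microscopy cannot replace the assay, because caulonema appears both with sugar, which lowers production, and with auxin, which raises it.

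6. **Rank conditions by total yield.** Multiply product per gram of fresh weight by harvested fresh weight. Auxin can reduce biomass, so the per-gram figure may overstate its benefit.

7. **Harvest at the peak you measure.** Untreated sugar-free flasks can keep gaining beyond two weeks, while batch and fed-batch reactors may peak soon after one. Treat nitrate exhaustion and brown medium as warnings, and do not count on a nitrate feed to rescue the product.

The sugar rule is a default based on a single line, protein and promoter. Lower concentrations, other promoters and products collected from the medium need separate tests, with sugar-free controls for the full run. Recheck auxin too if you change promoter.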